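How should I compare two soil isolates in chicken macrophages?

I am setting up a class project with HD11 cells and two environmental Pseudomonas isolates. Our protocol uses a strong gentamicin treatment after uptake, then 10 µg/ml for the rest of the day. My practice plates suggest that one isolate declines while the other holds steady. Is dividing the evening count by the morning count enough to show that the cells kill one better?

That ratio could reflect gentamicin sensitivity. Even dilute aminoglycoside enters macrophages over hours and can selectively deplete the more susceptible isolate.

Repeat with a one-to-two-hour treatment verified to kill both isolates, wash three times, take your baseline, and continue without any antibiotics. Then calculate your ratio. Plate the supernatant at the beginning, middle and end, checking that it holds far fewer bacteria per well than the lysate. Shorten the incubation if regrowth is substantial.

The effect's size in your system is unknown, so run gentamicin wells alongside. Distrust a gap that appears only there and follows drug sensitivity.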